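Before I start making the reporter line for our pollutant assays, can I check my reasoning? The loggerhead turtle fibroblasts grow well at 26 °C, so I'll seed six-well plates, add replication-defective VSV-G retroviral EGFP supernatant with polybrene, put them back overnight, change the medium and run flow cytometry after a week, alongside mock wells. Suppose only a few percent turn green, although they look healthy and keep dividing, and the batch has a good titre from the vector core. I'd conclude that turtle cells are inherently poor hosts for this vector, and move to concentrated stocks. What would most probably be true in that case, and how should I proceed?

A few percent green would tell me that some step between entry and expression is inefficient under these conditions, but species is only one thing that differs from the core's titration. A missing receptor seems unlikely, since VSV-G vectors enter cells from fish, amphibians and birds. Healthy, dividing cultures argue against polybrene toxicity or outright arrest, and a week is ample for EGFP to mature. A weak or silenced promoter could hide integrated vector, although common strong promoters work in many vertebrates.

The other difference is temperature. The titre was presumably measured at 37 °C, whereas these plates go straight back to 26 °C. Reverse transcriptase and the other machinery come from a mammalian virus, and I expect uptake and DNA synthesis to slow in the cold. If this is a murine leukemia vector, it must also remain intact until mitosis, which probably comes less often here. The cells could therefore be thriving at a temperature that suits the vector badly. Concentrating the stock might add some positives while leaving that bottleneck in place.

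Those early steps only need to succeed once, so temporary warming could be enough, and the integrated reporter would persist at 26 °C. What I do not know is how much heat these fibroblasts tolerate.

My leading expectation, held with moderate confidence, is that cold transduction is limiting and the turtle cells are more permissive than they appear. Before concentrating anything, I would use the same supernatant on parallel wells held at 26, about 32, and 37 °C overnight, then return them all to 26 °C and read them after a week. I would include mock wells at each temperature to judge heat damage, and infect a permissive mammalian line at 26 and 37 °C to see whether cold alone reproduces the deficit. If warming helps, make the line using the mildest effective temperature. Only if it does not would I pursue promoter activity or host restriction.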